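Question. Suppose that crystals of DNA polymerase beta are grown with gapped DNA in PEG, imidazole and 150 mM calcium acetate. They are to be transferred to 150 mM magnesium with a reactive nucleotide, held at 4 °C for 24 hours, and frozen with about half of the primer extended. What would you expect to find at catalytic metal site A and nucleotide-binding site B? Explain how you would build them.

Model answer. The experiment replaces one bound species with another, and offers reaction progress as the sign of replacement. But product adds up over an entire incubation, whereas occupancy describes its last instant. An activator present in only a minority of molecules at any time could still leave a great deal of product.

Here, taking the extended primer as proof of a magnesium-filled site A could underestimate calcium, and its longer bonds would be misreported as the geometry of catalysis.

In the related polymerase lambda, site A can hold about 70–80% calcium after a day in concentrated magnesium, despite complete exchange at B or substantial incorporation. The cause is unknown and the evidence comes from one crystal form. For beta, magnesium at B and a mixture at A is therefore a suspicion to test.

I would start site A at 0.7 calcium and 0.3 magnesium, limit the sum to one, and keep B-factors close to those of the ligands. Site B and the product fraction would be refined separately. Convergence from different starting values, with an anomalous peak at A, would support retained calcium. Distances near 2.1 Å without excess scattering would support complete exchange.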